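Dear student,

It is easy to read one bright spot in a cell as one nanoparticle. Yet fluorescent silica that looks well dispersed in serum-free medium can pile up on cells, and even small spots may hide several particles. Adding serum prevents the large clumps, probably by coating the particles with protein.

Yeast can fool us too. Candida cells lacking a wall-cutting enzyme stay attached in rich broth, and each cluster gives one colony, although on a nutrient-poor agar they separate, for unknown reasons. In both cases, the surroundings decide how many individuals an object contains. Now to your plan.

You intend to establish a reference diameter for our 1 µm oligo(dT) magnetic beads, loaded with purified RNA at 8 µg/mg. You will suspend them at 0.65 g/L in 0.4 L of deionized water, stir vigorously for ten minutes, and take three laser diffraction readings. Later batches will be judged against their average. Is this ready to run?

Not until you know that the things being sized are individuals. Joined units read as fewer, bigger ones, and repeating the reading only repeats the error. Your diffracting particle corresponds to the spot or colony, and your water to the serum-free medium or broth. An inflated reference would let badly clumped batches pass as normal.

You could not have deduced that water is the risky liquid, since charged beads ought to repel best without salt. Nevertheless, at your concentration, expect nearly 3 µm within minutes, stirring notwithstanding. RNA probably links the beads. In Tris with 0.5 M LiCl and 1% SDS, they hold at about 1.1 µm.

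Please set your reference in that buffer. Give the suspension a minute of probe sonication at about 50 kW/m³, size it at once and at five-minute intervals, and accept the value only when microscopy shows single beads.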